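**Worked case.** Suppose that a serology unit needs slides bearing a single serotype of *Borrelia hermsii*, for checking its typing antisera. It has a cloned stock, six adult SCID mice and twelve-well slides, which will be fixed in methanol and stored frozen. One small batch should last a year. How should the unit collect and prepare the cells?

The product must be uniform, yet it comes from repeated division of cells that can alter themselves. A sheltered environment protects the starting type without preventing new ones from joining it.

Here the shelter is a host without antibodies, and the alteration is vmp gene conversion. Switched cells on a slide could bind antisera to other serotypes, so sound reagents might be discarded as nonspecific.

SCID passage does not hold this organism to one serotype. On the small amount of evidence available, most cultures are recognisably mixed by day 10, which exceeds prediction for reasons still unsettled. The unit should type its stock, retain the DNA, and harvest as early as yield allows. A pilot should begin on day 3, when switching is undetectable in immunocompetent mice but untested in SCID mice. After minimal outgrowth, each culture needs its own expression-locus digest and sequencing trace. Only those showing the stock's pattern alone should go onto slides.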